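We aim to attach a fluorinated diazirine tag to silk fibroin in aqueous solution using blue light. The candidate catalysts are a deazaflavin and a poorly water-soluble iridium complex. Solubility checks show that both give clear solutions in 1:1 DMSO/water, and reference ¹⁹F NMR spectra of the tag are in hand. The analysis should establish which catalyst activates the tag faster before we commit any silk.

Measure deazaflavin in phosphate-buffered saline at pH 7.4, allowing only the 2% DMSO delivered by the stocks. Although the 1:1 mixture dissolves both candidates, deazaflavin photo-oxidises DMSO to dimethyl sulfone and degrades more quickly in doing so. It would look less active than it is in water.

The iridium complex will be measured in the 1:1 mixture. Where solubility permits, both catalysts will be tried in both media, which also checks a solvent effect whose magnitude is poorly established. Buffer results will count most because the silk treatment is aqueous.

All vials will hold 10 µM catalyst and 100 µM tag, be sparged with argon for 10 minutes, and receive 1, 2, 5 or 15 minutes at 450 nm. We will then add 100 µM 4-(trifluoromethyl)benzoic acid and report percentage conversion as 100 × (1 − R/R₀). Here R is the tag-to-standard fluorine integral ratio, and R₀ is its value without light.

Stalled samples will be checked for catalyst bleaching. Tagging fibroin in aerated buffer will confirm the selection.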